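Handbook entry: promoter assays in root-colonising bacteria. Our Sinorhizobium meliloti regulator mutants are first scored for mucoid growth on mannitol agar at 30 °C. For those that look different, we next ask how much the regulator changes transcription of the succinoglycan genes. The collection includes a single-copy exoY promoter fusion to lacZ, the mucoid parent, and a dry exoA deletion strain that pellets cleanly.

Most people would first compare control and mutant in the dry background. However, the exoA deletion cancels only if it does not interact with the regulator mutation. Blocking polysaccharide synthesis can make almost no regulation look roughly twofold. That rests on one Vibrio example, so check it here.

1. Put the fusion into the mucoid parent and its regulator mutant, because these represent the phenotype.
2. Grow them with the dry pair on the same mannitol agar at 30 °C, since regulation can differ in broth.
3. Scrape up cells and slime, disperse fully, and read OD600 from the assayed suspension. Check clumpy samples against protein, because underestimated biomass raises apparent activity.
4. Report the mucoid pair's mutant-to-parent ratio of debris-corrected Miller units, with its confidence interval and the absolute difference. A ratio near one indicates no substantial effect.
5. Test the interaction by two-way ANOVA on log activity, because repeating the dry pair cannot reveal it. Adopt dry strains only if both ratios agree within narrow limits.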